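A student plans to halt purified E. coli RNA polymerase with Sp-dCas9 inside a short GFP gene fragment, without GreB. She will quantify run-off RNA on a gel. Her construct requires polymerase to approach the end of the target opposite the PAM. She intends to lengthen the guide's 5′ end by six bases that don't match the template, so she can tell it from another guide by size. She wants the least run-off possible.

**What should she expect from the added bases?**
She should expect more run-off. An unpaired six-nucleotide tail weakens PAM-distal blocking, though it leaves PAM-proximal blocking intact.

**Would omitting them stop all transcription?**
No. A plain guide still lets roughly two-fifths of polymerases through from her direction.

**Which guide should she make?**
An inverted repeat reduces passage to about a tenth at the target where it is established, likely by bridging the DNA bubble. She should replace the padding with the reverse complement of the guide's first six or seven bases and verify the improvement on her gel.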